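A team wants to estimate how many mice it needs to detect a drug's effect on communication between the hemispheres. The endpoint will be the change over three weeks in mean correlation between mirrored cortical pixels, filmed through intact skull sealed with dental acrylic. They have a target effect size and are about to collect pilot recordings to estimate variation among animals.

Sample size scales with variance, which can rise when animals contribute different cortical regions. Each correlation requires two clear pixels, so obscuring a fraction f loses up to 2f of pairs. Self-setting acrylic and cyanoacrylate tend to lock such patches in. Reducing f therefore calls for repair before hardening: apply NOA61 optical adhesive under a coverslip, remove bubbles, shield the eyes, then UV-cure. Pretreatment adds nothing dependable, as EDTA reveals no measurable extra vasculature and urea/detergent clarity seldom lasts. Findings vary across labs, so measure f weekly in your pilot.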